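A label is known to be specific only among the things against which it has been checked. Elsewhere it may pick up others, whose contribution is then added to the target's.

A fluorescent reporter for zebrafish pacemaker cells, for example, also marks cells of the heart's outer covering. In one double mutant, these gather on and within the atrial wall. The glowing patch suggests an enlarged pacemaker in a heart that has lost it.

Likewise, two biosensors used to report the signalling protein Gs also respond when the related Gq/11 proteins are activated, though whether they bind them is unknown. A receptor that engages both appears to drive Gs harder than it does, unless Gq/11 is inhibited first.

Consider a worked case.

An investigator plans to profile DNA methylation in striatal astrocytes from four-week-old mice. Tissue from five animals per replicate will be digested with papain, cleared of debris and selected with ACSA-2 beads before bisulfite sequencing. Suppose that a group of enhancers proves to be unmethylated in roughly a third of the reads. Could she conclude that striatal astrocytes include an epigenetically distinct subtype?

She could not. ACSA-2 is her reporter, and oligodendroglia correspond to the heart's covering cells or the second signalling pathway. In this tissue, at this age, selection can deliver about 60% astrocytes and a third O4-positive oligodendroglia, probably because some display the antigen, ATP1B2. Enhancers unmethylated only in that lineage would look like the signature of a new astrocyte subtype.

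A microscopist can inspect each labelled cell, but extracted DNA allows no such inspection. She should follow the pharmacologist and exclude the second source in advance. After Fc block, she incubates with anti-O4 beads for 15 minutes at 2–8°C, washes, and runs a magnetic column, saving the flow-through and washes. ACSA-2 labelling must wait until this is finished, or that column will trap astrocytes too. Provisional expectations are 85% astrocytes and 6% O4-positive cells. She should confirm these by staining an aliquot, and then ask whether the unmethylated fraction has shrunk along with the O4-positive one.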